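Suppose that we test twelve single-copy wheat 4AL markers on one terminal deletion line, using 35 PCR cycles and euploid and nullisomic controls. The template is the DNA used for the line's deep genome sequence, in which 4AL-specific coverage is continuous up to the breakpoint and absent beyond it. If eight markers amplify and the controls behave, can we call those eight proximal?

The assignment leans on a single stock, and stocks can bring unrecorded features that masquerade as results. A fly line used to drive transgenes in glia, for instance, can arrest nerve-muscle remodelling unaided, for reasons unknown.

In deletion mapping, the corresponding danger is a distal fragment that survives unseen by banding, as in wheat 4AL-13. Its markers amplify and are mistaken for proximal ones. That is why a line known only from cytology needs support from lines broken farther out.

This error requires distal DNA in the template. Here the very same DNA has been sequenced deeply, and a retained fragment would have produced reads beyond the break, wherever it had reattached. There are none.

The one line is therefore sufficient. Assign the eight positive markers proximal to its breakpoint, and the four negative markers distal.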